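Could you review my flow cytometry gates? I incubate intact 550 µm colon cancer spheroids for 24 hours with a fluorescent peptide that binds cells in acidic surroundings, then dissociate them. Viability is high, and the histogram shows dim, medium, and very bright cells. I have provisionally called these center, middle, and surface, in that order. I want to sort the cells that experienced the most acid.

Reassign those gates before sorting. If your reagent is pH-low insertion peptide (pHLIP) variant 3 at 2 µM, the very bright cells most likely come from the center. Your order assumes that access determines brightness. Over 24 hours, however, acidic cells seem to hold on to inserted peptide and overtake those nearest the medium. Surface cells become moderately bright through adsorption, while the dimmest probably lie about 50-100 µm down.

Dissociation erases position, so add a control that identifies surface labeling. Incubate intact spheroids with both pHLIP and non-inserting K-pHLIP, each carrying a different dye. Wash, dissociate, and compensate for spectral overlap. Collect pHLIP-positive, K-pHLIP-negative cells as the acid-exposed fraction, and keep pHLIP-negative cells for comparison. A single-color positive gate would let surface cells in.

This ordering is known from just one colorectal line and could fail in small or necrotic spheroids. Check it by cutting equatorial sections from a few of yours, looking for a shared rim, a dark band, and an intense center with pHLIP only.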